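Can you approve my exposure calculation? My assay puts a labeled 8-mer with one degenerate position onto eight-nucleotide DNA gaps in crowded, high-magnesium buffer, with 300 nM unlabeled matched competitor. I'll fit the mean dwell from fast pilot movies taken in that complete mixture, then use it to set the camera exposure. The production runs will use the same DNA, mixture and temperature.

A hasty calculation from probe-only movies could set the exposure too long, because matched competitor can shorten measured dwells in gaps and buffers like these. Evidence for that is limited and labs disagree, so a dwell borrowed from competitor-free conditions needs checking.

Your pilot, though, already contains the working 300 nM competitor. Any shortening, whatever its cause, is included in the dwell you will fit, and you claim no intrinsic lifetime. Go ahead and set the exposure from the pilot mean, without adding a titration.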